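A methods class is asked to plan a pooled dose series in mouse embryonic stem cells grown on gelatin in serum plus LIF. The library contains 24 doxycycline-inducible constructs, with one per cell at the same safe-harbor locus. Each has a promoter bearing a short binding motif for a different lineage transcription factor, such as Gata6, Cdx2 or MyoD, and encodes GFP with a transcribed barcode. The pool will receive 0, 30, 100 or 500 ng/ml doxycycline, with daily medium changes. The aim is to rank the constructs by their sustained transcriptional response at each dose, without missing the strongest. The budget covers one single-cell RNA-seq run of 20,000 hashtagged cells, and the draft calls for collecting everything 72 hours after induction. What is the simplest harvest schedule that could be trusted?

A single late harvest would mislead us if the strongest constructs removed their own cells from the pool or changed them beyond recognition, so let's ask whether they could.

The names Gata6, Cdx2 and MyoD suggest differentiation, altered growth and cells lifting off at medium changes. But our constructs carry only binding motifs, and what they make is GFP. No lineage factor is being induced, and one short motif per cell is very unlikely to sequester enough endogenous factor to change fate. GFP from a single copy should be a modest burden, and LIF remains present throughout.

Could the signal fade before we look? Daily feeding replenishes the doxycycline, and the shared safe-harbor locus removes differences in integration site. A construct might peak early and then decline, but we are ranking sustained responses, so it should rank lower. By 72 hours, the transcript should have had ample time to settle.

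Do we have enough cells? There are 24 × 4 = 96 combinations, giving 20,000 ÷ 96, or about 208 cells each before filtering, if the pool is even. A second time point would halve that to about 104, mainly to measure kinetics we haven't asked for.

Because the barcode is transcribed, silent or weakly expressing cells may go unassigned, especially without doxycycline. That could blur the bottom of the ranking, but the strongest responders will be the easiest to identify, and an earlier harvest wouldn't help.

We should keep the draft and collect all four doses once, at 72 hours, hashtagged by dose in the one run. I expect the strongest sustained responders to be well represented, and I'm fairly confident of that, though near ties may remain unresolved.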